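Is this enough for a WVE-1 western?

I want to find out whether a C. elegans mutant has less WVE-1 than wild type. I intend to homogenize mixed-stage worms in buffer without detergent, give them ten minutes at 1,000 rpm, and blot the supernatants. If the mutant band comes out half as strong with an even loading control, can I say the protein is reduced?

No. Even that gentle spin pellets a large share of WVE-1, and the share differs between genotypes. A mutant with a normal total can therefore give a half-strength band while a soluble loading control looks even.

Save some homogenate before spinning, then resuspend each pellet to the same volume as its supernatant. Blot equal volumes of all three, and check that pellet plus supernatant matches the input. If the uncleared mutant sample is lower, report a reduction. If only its supernatant is lower, report that more of the protein pellets.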